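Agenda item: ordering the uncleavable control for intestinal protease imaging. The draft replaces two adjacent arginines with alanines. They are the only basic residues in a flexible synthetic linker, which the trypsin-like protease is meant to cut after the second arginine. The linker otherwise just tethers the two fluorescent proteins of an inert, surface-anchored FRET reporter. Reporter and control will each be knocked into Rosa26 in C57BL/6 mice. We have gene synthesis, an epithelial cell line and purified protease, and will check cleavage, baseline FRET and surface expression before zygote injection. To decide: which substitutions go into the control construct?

A trypsin-like protease needs arginine or lysine just before the bond it cuts. Replacing only the second arginine would leave the first as an alternative site, and lysine would preserve cleavage along with the charge. Replacing both with alanine removes every basic residue from the linker, leaving no neighbouring site for that activity to shift to.

The substitution also removes two positive charges and may slightly alter the linker's conformation. That would matter if the arginines contributed to folding, binding or signalling, but this is a synthetic tether in an inert reporter, expressed from Rosa26 with no native protein being altered. A small change in fluorophore spacing would appear in the planned baseline FRET measurement. Basic residues can also influence membrane topology or processing during secretion, and the surface expression and FRET comparisons would reveal a consequential difference there.

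Alanines can be cut by elastase-like enzymes, which are present in the intestine, so the control should be understood as resistant to trypsin-like cleavage. That is a modest risk, and the alternatives bring their own effects: proline constrains the backbone, acidic residues enlarge the charge difference, and bulky hydrophobic residues invite chymotrypsin. Cleavage elsewhere in the fluorescent proteins or anchor would be shared by both constructs, which is the background that the control is meant to report. The purified protease test already establishes the intended resistance before any animals are committed.

Order the control with both arginines changed to alanine, as drafted, and proceed through the validation already planned.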